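A hasty reader of tumour data may take the T cells bound by a receptor probe, called a tetramer, to be all those recognising an antigen. After vaccination against a self antigen, however, a cytokine assay can find more, probably because impaired cells have too few or too weak receptors.

Similarly, cells infected by a fluorescent, cell-fusing virus lose their glow as they die. Some stay attached and are scored as uninfected, until their clustered nuclei are counted. Both counts overlook cells whose condition has weakened their signal.

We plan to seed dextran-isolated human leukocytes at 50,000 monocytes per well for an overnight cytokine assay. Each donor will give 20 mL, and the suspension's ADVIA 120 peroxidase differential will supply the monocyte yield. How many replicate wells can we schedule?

The schedule rests on a signal read from freshly stressed cells. Myeloperoxidase corresponds to probe binding or glow, but here the overlooked cells swell another category. Monocyte yield will be overstated, so we would schedule too many wells, underfill them, and underestimate cytokine per monocyte.

Correct the count before fixing the replicates. Even gentle isolation releases myeloperoxidase from neutrophils, and the analyser reads some as monocytes. No standard correction factor is established. Take the concentration from its unaffected nuclear baso channel, and the monocyte fraction from flow cytometry with lineage markers. Multiply these by the suspension's volume, divide by 50,000 and round down to obtain the wells available.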